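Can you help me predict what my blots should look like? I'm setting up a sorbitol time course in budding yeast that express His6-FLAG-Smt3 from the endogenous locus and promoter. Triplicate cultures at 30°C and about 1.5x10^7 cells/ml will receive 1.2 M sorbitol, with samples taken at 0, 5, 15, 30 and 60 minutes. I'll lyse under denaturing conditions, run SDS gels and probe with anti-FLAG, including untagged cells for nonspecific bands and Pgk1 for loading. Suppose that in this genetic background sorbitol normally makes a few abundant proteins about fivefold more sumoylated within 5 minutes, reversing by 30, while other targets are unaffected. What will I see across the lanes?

Anti-FLAG will show every Smt3 conjugate at once, so the responding proteins must stand out against everything else that is sumoylated. That could hide a change in a scarce target, but yours are abundant, rise about fivefold, and will be separated by size from most other conjugates. Even if a target initially supplied only a quarter of the signal at its position, that band would double. Denaturing lysis should preserve the difference by inactivating SUMO proteases.

At time zero, expect a ladder of bands and a smear towards the top of the gel, plus free tagged Smt3 at roughly 15 to 20 kDa if your gel retains it. At 5 minutes, a few bands should become much darker, and some may seem new if they were faint before. Targets carrying several Smt3 molecules may give short ladders. At 15 minutes, these bands will probably be fading but still above baseline. The 30 and 60 minute lanes should resemble time zero.

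The other bands should stay about constant, so the whole-lane signal will rise by considerably less than fivefold. Free Smt3 may dip slightly at the peak. Untagged cells should give a blank lane or a few cross-reacting bands, and Pgk1 should be even at about 45 kDa.

Quantify the responding bands individually against Pgk1 on an unsaturated exposure, and all three cultures should show the same brief pulse over a steady background.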